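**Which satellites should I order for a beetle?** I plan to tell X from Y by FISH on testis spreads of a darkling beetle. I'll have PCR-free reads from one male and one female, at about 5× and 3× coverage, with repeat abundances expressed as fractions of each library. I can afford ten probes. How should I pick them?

**Best answer.** The unequal coverage is harmless, since you're normalizing to library size.

What matters is that you're seeking a local difference using whole-genome totals from two individuals. Totals dilute local contrasts, discard position and include each individual's quirks. In your beetles, autosomal copies will drag a Y-enriched family's male/female ratio toward 1, and a family on different arms of X and Y may show no bias at all. Meanwhile, an autosomal cluster that happens to be larger in your male could top the list.

So give no more than five probes to biased families, meaning a ratio of at least 2, no female reads, or a ratio below 0.75. Take the most abundant in each direction first, but keep rare, strongly male-biased ones, which may be Y-exclusive. Choose the rest regardless of ratio, from the most abundant tandem families and those at about 0.1–0.25% of the genome. Then test all ten on several beetles of each sex, recording where the signals sit.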